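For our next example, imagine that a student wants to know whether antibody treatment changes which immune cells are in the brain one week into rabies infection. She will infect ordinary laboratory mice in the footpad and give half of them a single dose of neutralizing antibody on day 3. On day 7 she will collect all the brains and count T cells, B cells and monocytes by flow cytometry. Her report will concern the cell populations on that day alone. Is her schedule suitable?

Some of you will want her to keep those mice for months, so let us recall when that matters. With some lyssaviruses, a mouse given one dose of antibody can outlive the untreated animals and still die of the infection, even with an intact immune system. Not every laboratory gets that result, which is why, if you want to claim protection, you check your own regimen by following each dosing group to around day 100.

Now, what is she going to report? She is reporting which cells are in the brain on day 7. Whether a mouse would have relapsed in week four or lived to old age, its cell count on day 7 is the same. Her conclusion contains no prediction that a late death could overturn. In fact, waiting would spoil the experiment, because she would be sampling another stage of infection, and only in the animals that survived.

So she should perfuse the mice on day 7, process both groups identically and compare the counts, just as she proposed.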